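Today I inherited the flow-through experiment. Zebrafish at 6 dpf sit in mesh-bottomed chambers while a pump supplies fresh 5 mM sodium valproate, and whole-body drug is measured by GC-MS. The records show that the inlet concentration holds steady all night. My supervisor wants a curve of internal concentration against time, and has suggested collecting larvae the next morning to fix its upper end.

The pump holds the water constant, but it cannot do that for the fish. Steady-state concentration equals bath concentration × uptake rate constant / elimination rate constant, and either constant could shift in larvae with active livers and kidneys. Morning may be well past the top of the curve.

My working guess is a little over 100 µM at 1 h, with about a third as much at both 5 min and 18 h. That is only around 1–3% of the supply. Support for this pattern is thin and inconsistent across laboratories, so I need to test it in our chambers.

The schedule matters most. I will take larvae at 5 min, 30 min, 1 h and 18 h, with 3 h and 8 h added because I cannot yet place the peak. Each sample needs at least six animals, and I want three separate days.

Next comes sensitivity. I will spike blank larval matrix to represent 5–500 µM in tissue. What reaches the vial is tissue concentration × pooled mass / extract volume, so I must keep the volume small even for the morning samples.

At such low uptake, a film of medium amounting to 1% of larval volume could double my reading. Every pool gets a timed 15-second wash in 1% bovine serum albumin, and a dip-and-wash control will show what remains.

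I will divide ng/g by molecular weight to obtain µM, assuming 1 g/mL, and fit a plateau only if the points level off.

If they fall, I will check the final chamber concentration and pH, assess larval health and look for metabolites. Overnight valproate can depress movement, so toxicity is a candidate alongside metabolism. I will also time behavioral readings to match the samples, since effects can persist at lower levels, and I will make no claim about brain exposure.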